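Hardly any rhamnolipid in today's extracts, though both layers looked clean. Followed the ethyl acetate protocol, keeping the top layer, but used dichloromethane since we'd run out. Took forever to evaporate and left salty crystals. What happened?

You almost certainly kept the aqueous layer. Ethyl acetate floats on water, but dichloromethane is denser (about 1.33 g/mL) and sinks, so your rhamnolipid went into the bottom layer. The slow evaporation and crystals fit water and medium salts, whereas dichloromethane boils at 40 °C and comes off in minutes.

What to do depends on what you still have:

1. If you kept the bottom layers, your product is probably there. Dry them over anhydrous sodium sulfate, filter and evaporate. Expect a yellowish to brown oil or film.

2. If you have only the salty residues, redissolve them in the original volume of water, adjust to pH 2 to 3 with HCl and extract three times with an equal volume of solvent. This recovers whatever stayed behind, but don't use it for titres.

3. If the bottom layers are in the shared waste, start again from spare supernatant or a fresh culture. A container holding only those layers could still be worth evaporating for a qualitative check.

For the repeat, dichloromethane is usable. Acidify the cell-free supernatant to pH 2 to 3 and confirm with paper, because ionised rhamnolipid stays largely in the water. Extract three times with equal volumes, pooling the bottom layers. Work in the hood, vent often and use glass, since dichloromethane attacks many plastics. If an emulsion forms, a few minutes of centrifugation in compatible tubes usually breaks it.

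Dichloromethane may recover the more polar dirhamnolipids less well than ethyl acetate. If these numbers must match earlier runs, freeze the supernatants at −20 °C until ethyl acetate arrives, or check recovery with a spiked sample. Chloroform and methanol at 2:1 is another established option, and its organic layer also sinks.

Whenever you're unsure which layer is which, add a few drops of it to a little water: the aqueous one mixes in, while the organic one forms separate droplets. Keep both layers until you've seen the result.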